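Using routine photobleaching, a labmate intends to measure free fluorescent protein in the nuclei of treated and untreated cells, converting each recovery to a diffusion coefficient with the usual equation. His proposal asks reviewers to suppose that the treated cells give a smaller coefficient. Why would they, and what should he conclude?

He cannot yet conclude that most molecules slowed. For EYFP in feline kidney nuclei, differing single coefficients can be reproduced with a common fast D. A tiny slow pool might be responsible, or chromatin might obstruct every molecule. Because laboratories get different results, he should check each of his conditions.

The priority is to simulate the bleach as actually timed, within the real nuclear outlines. He should fit one component, admit another only if it cures a repeatable misfit, and in that case report fast D and slow fraction as separate comparisons.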